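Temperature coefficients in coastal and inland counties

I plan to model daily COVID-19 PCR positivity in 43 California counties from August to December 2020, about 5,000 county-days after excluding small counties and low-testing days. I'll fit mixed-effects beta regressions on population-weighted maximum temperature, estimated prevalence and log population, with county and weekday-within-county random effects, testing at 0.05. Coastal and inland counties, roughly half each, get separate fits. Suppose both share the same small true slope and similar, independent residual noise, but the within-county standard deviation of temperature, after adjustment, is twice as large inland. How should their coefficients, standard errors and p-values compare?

Let's write the slope's standard error as roughly the residual noise divided by the product of adjusted temperature spread and the square root of sample size. Each region has about 2,500 county-days and similar noise, so doubling the spread gives four times the information and half the standard error.

Could so many observations make an uninformative temperature significant? With independent residuals and a suitable model, a zero slope still passes the threshold about 5% of the time. Serial correlation could inflate that, but we have assumed independence, and our slope is real.

We should also ask whether temperature measurement error cancels. The same error would flatten the coastal slope more, but it would need to be a sizeable share of coastal variation. An error one fifth of that spread costs only about 4%, against 1% inland.

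So we expect similar coefficients per degree, an inland standard error about half as large, and an inland test statistic about twice as large, usually with a smaller p-value. For illustration, z of 1.4 on the coast and 2.8 inland gives p-values of about 0.16 and 0.005. Significance inland alone would not show that the effects differ, which we would test with a temperature-by-region interaction.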